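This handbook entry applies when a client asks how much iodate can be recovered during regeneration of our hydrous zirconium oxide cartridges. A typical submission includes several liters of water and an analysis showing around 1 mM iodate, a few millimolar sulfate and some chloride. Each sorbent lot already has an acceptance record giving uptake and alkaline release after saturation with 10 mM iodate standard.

1. Load fresh sorbent with the client's water at its own pH, because loading conditions decide how much iodate resists stripping. The acceptance standard leaves up to about a fifth behind, whereas more dilute water containing sulfate usually leaves almost none. Never transfer the acceptance loss as a percentage or, worse, as an amount per gram. Sulfate may block the retaining sites, but its effect has not been separated from that of dilution.
2. Collect fractions until outlet iodate stabilizes at the inlet value. Total (inlet concentration − outlet concentration) × volume to find the amount captured. Include negative entries, since sulfate can displace bound iodate.
3. Rinse briefly and pass 0.1 M NaOH until release is negligible. Divide the amount released by the amount captured. Check deficits against iodine on the solid, because measurement errors can resemble retention.
4. Rinse, then apply 0.1 M HCl until outlet and inlet pH match. This restores the protonated exchange sites.
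5. Run several cycles and report the first separately, as it may recover less. Quote results only for the water tested, since trace iodate, sulfate-free water and long contact times need their own runs.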